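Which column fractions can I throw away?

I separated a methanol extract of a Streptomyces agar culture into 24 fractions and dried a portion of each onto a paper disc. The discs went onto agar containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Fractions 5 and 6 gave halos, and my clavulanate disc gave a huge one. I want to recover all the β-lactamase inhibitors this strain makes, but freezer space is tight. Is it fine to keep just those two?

Keep them all until you have retested with more penicillin. At 6 µg/mL, a weak or dilute inhibitor can leave no halo, probably because the remaining enzyme activity still protects the lawn. With more penicillin, the same partial inhibition can stop growth. Your clavulanate disc shows only that strong inhibition is visible.

Prepare seeded agar at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL penicillin G per 100 mL. Put equally loaded discs of every fraction on all three, including a dried solvent blank. The lawn must stay confluent at 60. Otherwise, titrate down to the highest dose that gives even growth.

Halos at both penicillin doses, with none at zero, mark candidate inhibitors. A halo only at 60 marks a weaker or scarcer candidate that you would have thrown out. Clearing at zero means an antibiotic, which could conceal an inhibitor. Keep all three kinds and check whether they block nitrocefin hydrolysis by cell-free indicator extract.

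Sixty is a lightly tested starting value, so label the remaining fractions "not detected" at these doses.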